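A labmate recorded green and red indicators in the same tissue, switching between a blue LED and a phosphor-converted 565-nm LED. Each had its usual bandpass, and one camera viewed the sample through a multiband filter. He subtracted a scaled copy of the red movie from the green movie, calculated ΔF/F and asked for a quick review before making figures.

Add a 450-nm longpass to the 565-nm excitation path before interpreting or subtracting the red movie. This type of LED gives off additional light around 425 nm that a bandpass may let through. It excites the green indicator, and the multiband filter passes that glow into the supposedly red images, so his subtraction may use a contaminated reference. The amount has to be measured locally. He should compare a green-only sample with and without the longpass, and reacquire the data if it dims more than normal filter loss would explain.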